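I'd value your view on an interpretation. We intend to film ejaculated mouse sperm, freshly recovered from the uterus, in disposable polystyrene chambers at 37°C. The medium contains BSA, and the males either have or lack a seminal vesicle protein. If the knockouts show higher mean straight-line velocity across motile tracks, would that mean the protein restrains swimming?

Your manipulation could affect how cells cling as well as how they move. When a measurement pools attached and free cells, it can't tell those effects apart.

Removing a secreted protein might simply leave fewer sperm anchored, raising the mean and making an adhesion factor look like a brake. I don't know how much sticking polystyrene allows, so this needs checking.

On glass, most fresh ejaculated mouse sperm attach by the head despite albumin, probably because of gland secretions, so don't count on BSA here. Put fresh flushes from both genotypes in your chambers and count stationary heads with beating tails. Epididymal sperm are no test, since they barely stick even to glass. If more than about 10% attach, try agarose or poly-HEMA and validate it likewise, confirming normal beating. Draw your conclusion from free swimmers on a surface that passes.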